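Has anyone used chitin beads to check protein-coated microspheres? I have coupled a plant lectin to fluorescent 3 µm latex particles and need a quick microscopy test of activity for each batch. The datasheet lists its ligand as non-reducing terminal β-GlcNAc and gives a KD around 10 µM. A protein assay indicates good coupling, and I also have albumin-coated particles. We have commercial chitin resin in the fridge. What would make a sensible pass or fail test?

The natural first move is to rinse the resin and see whether particles stick, but that could fail a perfectly active batch. Each particle needs several weak bonds at once. Your lectin makes them only at chain termini, which can be very sparse on the accessible surface of intact chitin.

Prepare the resin by nicking its chains with chitinase, and retain some unmodified resin as a reference. Use mixed endo- and exochitinases at pH 6 and 25 °C. No dose is established, but 0.1–1 mg/mL sampled at 15, 60 and 240 minutes is a place to begin. Flush out the digestion products, which would otherwise compete.

Mix lectin and albumin particles separately with each resin, incubate briefly, and wash twice by settling. Across roughly ten fields, work out bound/(bound + free). Pick the weakest treatment that separates the coatings while the beads remain whole. A passing batch should exceed the albumin background on that resin and be inhibited by free GlcNAc.

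I am extrapolating from sparse evidence with cells, so validate the test with particles known to be active.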